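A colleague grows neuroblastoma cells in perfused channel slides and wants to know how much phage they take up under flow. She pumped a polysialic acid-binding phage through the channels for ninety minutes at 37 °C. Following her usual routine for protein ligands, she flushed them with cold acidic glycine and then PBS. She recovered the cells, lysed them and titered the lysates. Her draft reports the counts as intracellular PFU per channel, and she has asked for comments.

These counts may include considerable external phage. In channels, as in wells, acid can damage cells without releasing everything bound to polysialic acid, and the capsids partly withstand proteases. Repeat the run using soluble receptor to dislodge them. Fill each channel three times with fresh medium containing 1 mg/mL polysialic acid, allowing five minutes at 37 °C each time, then flush five times with PBS. Harvest and wash cells from paired channels identically, lysing only one set. Report lysed minus unlysed PFU. If the unlysed titer is substantial, add rounds before trusting that difference.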